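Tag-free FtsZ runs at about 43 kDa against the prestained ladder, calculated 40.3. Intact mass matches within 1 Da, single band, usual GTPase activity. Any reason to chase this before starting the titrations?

No, go ahead with the titrations. An apparent 43 kDa for a 40.3 kDa protein is within the normal error of SDS-PAGE, particularly against a prestained ladder, and the intact mass is much stronger evidence that you have the right protein. Use 40.3 kDa when calculating your molar concentrations.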